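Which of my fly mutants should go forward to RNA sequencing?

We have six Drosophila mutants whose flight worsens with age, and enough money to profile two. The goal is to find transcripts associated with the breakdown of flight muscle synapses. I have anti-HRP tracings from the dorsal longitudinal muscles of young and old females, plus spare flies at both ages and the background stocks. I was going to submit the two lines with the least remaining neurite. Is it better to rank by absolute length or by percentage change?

Neither ranking reliably picks out failing synapses. HRP shows neuronal membrane, including stretches whose synapses have deteriorated, and in mutants like yours the arbor often lengthens or stays the same. You could spend the budget on your least affected lines.

Rank on marker retention. Stain the spare flies and their backgrounds for HRP, Synapsin and dPak, and image a fixed depth at the same place on one fiber. Outline boutons using HRP alone, so that those lacking markers still get counted. With cutoffs set on young controls, work out 100 × positive boutons / all boutons for each marker.

Next, fit a genotype-by-age interaction for each mutant against its own background. Sequence the two whose marker loss most clearly exceeds normal aging, even if their arbors grew, after checking their flight at both ages. Bouton density is a weaker guide, because elongation lowers it and control stocks can show that too.

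This pattern rests on few animals and single alleles, so confirm your choices in a small fresh cohort before paying for libraries.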